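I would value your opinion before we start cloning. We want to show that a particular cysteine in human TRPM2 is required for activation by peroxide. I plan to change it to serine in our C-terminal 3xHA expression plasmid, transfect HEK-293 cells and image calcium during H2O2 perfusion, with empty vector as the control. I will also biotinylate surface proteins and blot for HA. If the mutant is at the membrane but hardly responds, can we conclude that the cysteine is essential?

No, because you should expect that result even with the cysteine intact. A C-terminal triple HA tag almost eliminates human TRPM2's peroxide response in HEK-293 cells while leaving full-sized protein at the surface. Your biotinylation would therefore make a tag defect look like a gating mutation. Patching the same construct would not save the argument, as the 3xHA channel gives only small ADP-ribose currents.

Rebuild the parent plasmid first, with a stop codon right after the first HA repeat. This recovers most of the response. To see how closely it matches wild type, transfect it alongside untagged TRPM2 and empty vector, and compare Fura-2 signals at 10 mM H2O2. Compare current densities as well, using 0.2 mM ADP-ribose and identical pipette calcium in every group. Make sure your antibody picks up the single epitope, and try more protein or better blotting conditions if it is faint.

Then make the serine substitution in that validated background. Claim a role for the cysteine only if the mutant reaches the surface and fails where its single-HA parent responds.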